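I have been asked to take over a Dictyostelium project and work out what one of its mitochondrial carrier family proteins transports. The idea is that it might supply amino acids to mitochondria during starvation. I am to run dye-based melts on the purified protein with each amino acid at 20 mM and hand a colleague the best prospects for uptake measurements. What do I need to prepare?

Above all, I need several other carriers from the family, with known substrates unrelated to amino acids, to melt beside this one. My 20 mM lies within the 10 to 50 mM range where glycine and alanine stabilize such carriers too. With buffer as my only comparison, I could get two beautifully repeatable hits that fit the starvation story and still send my colleague after the wrong molecules.

I'll prepare the dicarboxylate, phosphate and ADP/ATP carriers in the same detergent, lipid and buffer as the target. All four proteins will get glycine and every screening hit at 10 and 50 mM, three replicates apiece. I'll reckon each shift from that protein's own blank and compare the four at one concentration at a time. I can't borrow a background figure, as my protein may respond by a different amount.

If all four creep up alike, I'm presumably seeing general stabilization, and with no other hit I'll report no convincing candidate and try more compounds. My colleague gets only the amino acids that shift the Dictyostelium protein uniquely or plainly more.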